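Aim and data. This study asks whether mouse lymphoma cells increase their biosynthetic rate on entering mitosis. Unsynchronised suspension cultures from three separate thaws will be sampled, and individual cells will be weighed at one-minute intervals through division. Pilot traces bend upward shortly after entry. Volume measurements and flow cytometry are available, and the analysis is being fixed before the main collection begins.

Primary comparison. Cells will receive vehicle or continuous EIPA, beginning two hours before expected mitosis. Untreated slopes alone are insufficient because mitotic swelling can add solute mass, whether or not protein synthesis increases.

Validity conditions. The dose, initially 10 µM, must suppress swelling while preserving G2 growth. Entry will be timed by a marker independent of swelling. Ten-minute O-propargyl-puromycin pulses, expressed as prophase over G2 within each sample, must show translation unchanged by EIPA.

Endpoint. Slopes for the 30 minutes before entry and the 15 minutes after will each be divided by window mean mass, giving a mitotic-to-G2 ratio per cell. Five-minute sliding fits will confirm that the slowdown approaching metaphase is excluded. The inhibited ratio will be our proxy for net biosynthesis, and the vehicle-minus-EIPA difference in means will estimate the swelling-associated contribution.

Interpretation. An excess abolished with translation intact will be reported as swelling-associated. A surviving excess will favour increased biosynthesis. Reduced translation will leave the question unresolved. We will not claim ion uptake, which is unmeasured, or treat EIPA as fully specific.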